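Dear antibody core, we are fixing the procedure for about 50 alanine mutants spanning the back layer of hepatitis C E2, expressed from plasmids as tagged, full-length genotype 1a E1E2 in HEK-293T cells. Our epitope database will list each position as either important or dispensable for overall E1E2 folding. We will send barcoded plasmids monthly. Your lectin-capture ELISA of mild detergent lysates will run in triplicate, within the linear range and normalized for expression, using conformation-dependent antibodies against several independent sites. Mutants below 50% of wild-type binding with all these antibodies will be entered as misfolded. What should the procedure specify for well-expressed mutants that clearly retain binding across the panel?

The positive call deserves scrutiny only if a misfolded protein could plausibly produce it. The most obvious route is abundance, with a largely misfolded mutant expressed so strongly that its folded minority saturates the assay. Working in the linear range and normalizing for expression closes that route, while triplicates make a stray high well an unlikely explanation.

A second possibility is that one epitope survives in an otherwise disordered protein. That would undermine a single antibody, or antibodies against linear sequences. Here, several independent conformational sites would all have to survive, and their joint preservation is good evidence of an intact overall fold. But does that evidence extend from the molecules on the plate to those in the cell? Every antibody sees antigen that has passed through the same extraction and lectin capture. If those steps favour a subset of molecules or alter epitope exposure, the entire panel shares the bias. Replication and normalization would not remove it. Testing protein still associated with membranes would show whether the call depends on preparation.

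Logic alone does not say that the formats will disagree, or in which direction. The answer comes from a small amount of experimental evidence on E1E2: they mostly agree, but in the back layer many mutants that pass in lysate can lose binding across the panel in cells. The cause is unknown, and neither format is ground truth. Retesting only ELISA failures would never uncover this.

Specify that passing mutants are recorded as retaining binding in lysate, then tested with the same panel and cutoff by flow cytometry of fixed, permeabilized cells. Because ELISA alone risks overstating tolerance, enter a position as dispensable only when both agree, and label disagreements as format-dependent.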